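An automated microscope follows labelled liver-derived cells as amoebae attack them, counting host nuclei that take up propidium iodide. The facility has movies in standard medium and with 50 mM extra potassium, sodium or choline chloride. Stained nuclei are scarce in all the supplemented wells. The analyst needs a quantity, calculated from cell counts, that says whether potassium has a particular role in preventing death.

Start with what is counted. Among N initially living cells, about Np become stained, where p is the probability of death by a fixed time. Suppose each salt reduces parasite-dependent death along its own curve:

y = B + (100 − B)/(1 + (c/m)^h).

Here y is the percentage of unsupplemented killing, c is added cation, B is residual killing, h is steepness and m is the half-inhibitory concentration.

Sodium and choline can have finite values of m, although why they protect is unsettled. When c greatly exceeds m, the second term vanishes and the counts retain almost no information about potency. Sparse staining in every well is therefore compatible with strong selectivity.

Because dose enters only as c/m, a potency difference appears as a horizontal displacement on a logarithmic dose axis. The required quantity is thus R = m(control)/m(KCl), and obtaining it takes new movies.

1. Dilute all three chlorides twofold from 50 down to about 1.5 mM added. Include unsupplemented wells and note the medium's own potassium.
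2. Run potassium sulfate at half the molarity to separate potassium from chloride.
3. Introduce amoebae directly after the salts and score stained fractions at about one hour.
4. Subtract the fraction in matching amoeba-free wells, omit doses toxic on their own, and scale unsupplemented killing to 100.
5. Fit B, h and m, taking confidence intervals from independent experiments because neighbouring cells are not independent replicates.
6. Infer selectivity when R reliably exceeds one for both controls and the two potassium salts have similar m.
7. Film later experiments near √(m(KCl) × m(strongest control)). By symmetry, equally shaped curves lie farthest apart halfway between their logarithmic midpoints.

Repeat this for any new cell type, since the controls can swap rank. Salts also reach the amoebae, so assigning the effect to the host requires host channel silencing or blockade, and evidence that potassium loss comes before dye entry.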